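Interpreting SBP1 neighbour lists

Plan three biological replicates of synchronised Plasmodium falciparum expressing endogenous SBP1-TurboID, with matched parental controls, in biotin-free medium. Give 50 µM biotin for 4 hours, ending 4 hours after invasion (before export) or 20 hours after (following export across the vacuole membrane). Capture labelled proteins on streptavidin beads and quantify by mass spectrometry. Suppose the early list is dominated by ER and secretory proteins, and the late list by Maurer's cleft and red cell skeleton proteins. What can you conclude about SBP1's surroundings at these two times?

The lists suggest that SBP1 lies among ER and secretory proteins early, then at Maurer's clefts near the red cell skeleton after export. This reading could fail if TurboID labelled extensively before the pulses, making each list a cumulative history. However, biotin-free medium keeps that labelling low compared with a 50 µM pulse. Carryover would also put early neighbours into the late list, blurring the contrast, and could not create the separation seen here.

The straightforward reading holds: SBP1's neighbourhood changes from the secretory pathway to the clefts and adjacent host skeleton. Each list identifies proteins that came close during a four-hour window, without implying direct binding.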